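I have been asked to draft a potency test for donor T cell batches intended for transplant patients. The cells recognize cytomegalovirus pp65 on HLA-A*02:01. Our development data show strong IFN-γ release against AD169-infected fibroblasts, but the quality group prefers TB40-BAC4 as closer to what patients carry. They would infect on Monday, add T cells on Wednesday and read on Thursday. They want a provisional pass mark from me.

Normally I would take the AD169 figure and discount it a little, but that assumes some signal survives. With T cells arriving at 48 hours, TB40-BAC4 may give only background, and I would fail good batches.

I cannot count on IFN-γ pretreatment, or on this strain's lack of US2, US3 and US6. It keeps US11, and pp65 probably only looks resistant to that because AD169 supplies so much antigen.

So I will set no pass mark before a pilot. I need uninfected, peptide-loaded, AD169-infected and TB40-BAC4-infected targets from one line carrying HLA-A*02:01 and HLA-C*07:02. I will read the TB40-BAC4 supernatants undiluted and compute (infected − uninfected) / (peptide-loaded − uninfected). If that is near zero while peptide works and an HLA-C*07:02-restricted IE-1 clone responds, I should suspect poor pp65 presentation.

The evidence for this loss is narrow, and labs disagree. Engineered T cells present from the start of infection can respond, for instance. I will vary timing, dose and effectors separately with one stock, then base the specification on a format that works.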